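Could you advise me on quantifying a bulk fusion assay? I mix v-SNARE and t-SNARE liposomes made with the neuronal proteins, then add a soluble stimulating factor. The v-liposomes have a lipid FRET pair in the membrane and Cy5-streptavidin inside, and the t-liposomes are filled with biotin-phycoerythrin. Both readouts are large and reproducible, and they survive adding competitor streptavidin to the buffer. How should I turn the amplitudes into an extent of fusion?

Start by running the same reaction with the probes on the opposite liposomes. Both of your readouts can be strong one way round and much weaker the other, particularly with stimulators such as synaptotagmin-1 C2AB. Reproducibility and competitor streptavidin tell you nothing about that.

Make four batches together. One v batch and one t batch get 1.5 mol% each of Marina Blue-PE and NBD-PE, with Cy5-streptavidin inside. The remaining v and t batches get biotin-phycoerythrin. Begin with 1:600 protein:lipid and 4 µM of either content probe during loading.

Check that the two v batches are alike, and likewise the two t batches, in lipid concentration, protein incorporation and size. Compare probe spectra with and without detergent too. Without this, a difference will be uninterpretable.

For every condition, run dyed v with undyed t beside dyed t with undyed v, at 0.25 mM lipid per population, and repeat with fresh preparations. Keep 5 µM competitor present except when measuring the content maximum in detergent. If you can, include a reaction with Munc18-1, Munc13-1, NSF and αSNAP, which should look nearly the same both ways.

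Then calibrate. For each membrane type, measure E = 1 − F/F₀ at several dye densities, where F and F₀ are donor intensities before and after detergent, corrected for dilution. A single round of equal-sized fusion from density x yields [E(x) − E(x/2)]/E(x) after baseline subtraction and normalization, about 15–20% at this labeling. Also cross-titrate the content probes. Added Cy5-streptavidin should saturate near 1:1, whereas phycoerythrin can keep raising the signal at fourfold excess.

Show the two directions separately. If they coincide, use the calibrations and content mixing to estimate fusion. If they diverge beyond preparation variability, do not pick one or average them. Suspect lipid transfer or repeated fusion by an active minority, although both explanations remain unproven. There is no general correction I can give you.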